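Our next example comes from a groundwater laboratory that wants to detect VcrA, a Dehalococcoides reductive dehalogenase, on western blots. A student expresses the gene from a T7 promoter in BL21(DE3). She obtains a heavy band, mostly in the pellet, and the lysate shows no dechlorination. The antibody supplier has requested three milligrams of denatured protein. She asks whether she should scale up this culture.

A hasty verdict would call this expression a failure and send her back to cloning. Think about when that verdict applies. To turn over substrate, this enzyme must fold around cobalamin and two iron-sulfur clusters, and T7 expression in BL21(DE3) can deliver very little in that state. If she needed catalysis from a stock strain, we would suggest trc in DH5α with a high-copy B12 uptake plasmid.

But what did the supplier request? They want denatured protein. Her antibodies must recognize unfolded chains on a blot, and any cofactors would be lost during preparation anyway. Yield and purity are the right measures, and inclusion bodies help with both.

So she should go ahead. She grows a larger batch, lyses the cells in air, washes the inclusion bodies and dissolves them in 8 M urea. She purifies the protein, confirms its identity by mass spectrometry, and ships three milligrams in a buffer the supplier accepts. When the serum arrives, she checks it against samples with and without VcrA.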